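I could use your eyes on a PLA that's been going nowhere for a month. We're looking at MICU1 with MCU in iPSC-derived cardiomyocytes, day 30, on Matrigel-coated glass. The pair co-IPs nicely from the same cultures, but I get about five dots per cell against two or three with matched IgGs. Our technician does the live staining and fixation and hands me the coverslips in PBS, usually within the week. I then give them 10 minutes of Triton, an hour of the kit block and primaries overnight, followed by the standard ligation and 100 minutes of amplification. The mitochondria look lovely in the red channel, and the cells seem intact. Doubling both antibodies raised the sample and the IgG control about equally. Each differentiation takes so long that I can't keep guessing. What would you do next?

I'd run ordinary immunofluorescence for each antibody on spare coverslips, because my best bet is that they aren't reaching their inner membrane epitopes. A live dye looks lovely regardless of antibody access, and co-IP uses solubilized proteins.

- Fixation or permeabilization is the likeliest problem. Ask your technician for the fixative, time and storage conditions, and aim for fresh 4% PFA for 10 minutes, without glutaraldehyde. On existing coverslips, compare your usual treatment with 0.5% Triton for 15 minutes, and with citrate retrieval (pH 6, 95 °C, 10 minutes) followed by Triton. Watch for cells lifting.
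- The live stain may be costing you dots, so ask which dye and dose. MitoTracker Red CM-H2XRos at 500 nM can lower PLA counts, though other dyes and lower doses may not. Have some coverslips fixed unstained and compare them side by side. If they give more dots, count without dye and keep stained ones for localization.
- One antibody may not work on fixed cells. Include a proven matrix antibody, such as HSP60. If that stains mitochondria and yours never does, replace yours.
- The epitopes may face opposite sides of the membrane. MICU1 sits in the intermembrane space, while most of MCU faces the matrix. If both stain well, check the immunogens and try another MCU antibody.

Repeat the PLA under the best condition at your original antibody concentrations, with a known positive pair to test the kit. Use green or far-red detection, since a red mitochondrial dye can bury red dots.

To spare cardiomyocytes, screen antibodies and the dye in HeLa or HEK293 cells. If access stays poor, try methanol at −20 °C for 10 minutes on the next batch.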